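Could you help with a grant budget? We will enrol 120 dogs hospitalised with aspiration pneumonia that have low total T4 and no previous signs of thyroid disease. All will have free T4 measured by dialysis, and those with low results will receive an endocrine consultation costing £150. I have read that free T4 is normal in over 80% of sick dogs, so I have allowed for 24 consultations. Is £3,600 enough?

Budget for about 71 consultations, or £10,650, unless your laboratory's data justify fewer. Your 80% includes dogs with normal total T4, which rarely have low free T4 and which you will not enrol.

Among sick euthyroid dogs with low total T4, allow for 41% to 97% normal results. That means roughly 4 to 71 consultations, and the application should state this range. The evidence is sparse, and laboratories disagree for reasons not yet established.

To narrow it, ask your laboratory for results in similarly ill euthyroid dogs with low total T4, using its present kit and reference interval. If it has only pooled figures, expect about 120 × f/t consultations, where f and t are the fractions with low free and low total T4. This assumes low free T4 occurs only alongside low total T4. Check with pilot samples, and keep to one laboratory and one thaw, since measurement conditions can shift the count considerably.

Also fund retesting after recovery, two to four weeks after discharge. Low results during pneumonia do not establish hypothyroidism.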